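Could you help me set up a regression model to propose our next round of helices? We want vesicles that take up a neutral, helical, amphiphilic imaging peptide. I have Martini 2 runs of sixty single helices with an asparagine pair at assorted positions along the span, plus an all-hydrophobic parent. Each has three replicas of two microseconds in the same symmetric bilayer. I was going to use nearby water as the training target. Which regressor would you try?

Change the target before choosing a regressor. A model trained on water will learn to put asparagines at intermediate depth, where hydration is highest. The crossing barrier is generally lower with them near the midplane, where they deplete lipid tails but bring in little water. You could get an excellent fit that steers you away from your best designs, and a thinning target has the same weakness.

1. Reuse your trajectories, which exceed the one-microsecond minimum. Remove helices that fail to remain transmembrane.
2. Build the main label. Average the tail beads lying within 2.0 nm of the helix in the membrane plane and within 0.5 nm of the midplane. Subtract each design's average from the parent's.
3. Build a second label from water beads within 2.5 nm in the plane and 2.0 nm of the midplane, this time taking design minus parent. Inspect each leaflet for off-center pairs.
4. Graph both labels against depth with replica errors. The signal may be only a few percent of the count, so make sure there is something to learn.
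5. Fit the labels separately, starting with a simple smooth curve in depth. Select on tail depletion, use water for near ties, and go deeper when neither resolves the choice. Keep dry central candidates in play.
6. Calculate barriers for the leading proposals and the wettest helix before ordering anything. Tail depletion is not a validated score, and it has had mixed results across labs. Since your cargo is fixed, its transmembrane-minus-adsorbed free energy is a cheaper stand-in, though it won't compare different cargoes.

Don't merge the labels into a weighted target until you have calibrated the weights against your own barriers. Also hold aromatic content and polar patch compactness steady in the proposals, because these affect direct attraction to the cargo, which neither label records. Revisit the cutoffs if you change lipids or force field.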